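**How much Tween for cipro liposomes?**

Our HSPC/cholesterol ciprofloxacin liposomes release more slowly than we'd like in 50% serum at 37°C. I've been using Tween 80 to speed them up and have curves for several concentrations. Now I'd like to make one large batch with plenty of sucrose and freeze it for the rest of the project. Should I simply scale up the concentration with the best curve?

**Best answer:** That risks the whole batch. Tween 80 (polysorbate 80) leaves these liposomes agglomerated after a freeze, sucrose notwithstanding. Tween 20 and Brij 30 come through, for unknown reasons.

Even those won't preserve your fast curve. Cipro crystallizes inside frozen vesicles and afterward escapes at something like half the unfrozen rate. The surfactant largely sets how much is already outside on thawing. For speed throughout, skip the freezer and use 0.2–0.4% Tween 20 under hypotonic conditions.

If a burst with a slow tail suits you, try 0.05%, 0.1% and 0.2% Tween 20, expecting about a tenth to a third free. Use 12.5 mg/mL drug and 90 mg/mL sucrose, equilibrate for thirty minutes, and plunge 1 mL aliquots into liquid nitrogen. Thaw on the bench, vortex and assay straight away, discarding any that develop sediment or haze over thirty minutes.

Pick your concentration from free drug after thawing, since freeze-thaw causes most of the leakage. Supporting data are sparse, so include unfrozen and surfactant-free frozen controls.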